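A measurement cannot tell apart substances that are alike in the property it measures.

When DNA breaks are labelled with fluorescent nucleotides, impurities in the dye stock can travel through a gel with the DNA. The band looks clean, but some of its glow is wrongly counted as labelling.

Likewise, an oligonucleotide bearing a fatty acid appears in the albumin-sized fraction of plasma. It can remain there when albumin is missing, perhaps held by other proteins of similar size. Neither signal proves the presence of its presumed source.

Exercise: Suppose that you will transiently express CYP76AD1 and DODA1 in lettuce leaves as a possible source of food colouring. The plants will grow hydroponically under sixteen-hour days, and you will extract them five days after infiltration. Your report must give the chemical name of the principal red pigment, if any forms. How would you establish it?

Solution: The obvious identifiers, absorbance near 538 nm and m/z 551, correspond to the gel band and the plasma fraction. Betanin is their presumed source, but gomphrenin I shares both, differing in having glucose at position 6 instead of 5. Since lettuce is left to attach the sugar, you could name the wrong colourant. Size-based cleanup, which removes dye impurities, would not separate these isomers.

In Nicotiana benthamiana, these genes seem to yield mostly gomphrenin I, probably owing to a host enzyme's preference. Lettuce may differ, so test both candidates. Find a shallow C18 gradient that separates betanin and gomphrenin I standards, compare your pigment's retention time, and co-inject it with each. A true match should give one taller peak. If neither matches, report an unidentified betacyanin.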